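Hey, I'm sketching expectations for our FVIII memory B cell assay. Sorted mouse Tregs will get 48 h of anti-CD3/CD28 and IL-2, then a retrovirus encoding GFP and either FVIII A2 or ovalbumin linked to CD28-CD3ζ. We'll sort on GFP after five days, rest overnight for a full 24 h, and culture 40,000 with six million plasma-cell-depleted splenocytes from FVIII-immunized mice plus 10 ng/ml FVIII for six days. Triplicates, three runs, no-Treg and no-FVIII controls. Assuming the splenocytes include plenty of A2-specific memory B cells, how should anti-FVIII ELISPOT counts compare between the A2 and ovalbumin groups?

If I imagine this ending with no difference between groups despite good controls, I first suspect the Tregs themselves. GFP shows transduction, but it doesn't show that cells carrying an artificial CD28-CD3ζ receptor still suppress. Tonic signalling would have to disable most of them to erase the effect, though. That seems unlikely after about a week of culture, particularly as CD28 signalling generally supports Treg function. Both groups also carry the same signalling domains, so a modest cost should shrink the difference without reversing it.

I also wonder whether one Treg per 150 splenocytes is enough. The relevant targets, however, are the rare FVIII-specific B cells and their helper T cells, and there are six days for encounters. A2-specific B cells should bind and trigger the A2 Tregs, whereas the ovalbumin receptor has essentially no partner. The low ratio and the rest period should therefore mainly limit nonspecific suppression.

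I expect clearly fewer anti-FVIII spots with A2 Tregs, while the ovalbumin group stays near or somewhat below the no-Treg control. Once activated, the Tregs can also suppress neighbouring cells, so the reduction may extend to responses against other FVIII domains, although it needn't reach the no-FVIII background.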